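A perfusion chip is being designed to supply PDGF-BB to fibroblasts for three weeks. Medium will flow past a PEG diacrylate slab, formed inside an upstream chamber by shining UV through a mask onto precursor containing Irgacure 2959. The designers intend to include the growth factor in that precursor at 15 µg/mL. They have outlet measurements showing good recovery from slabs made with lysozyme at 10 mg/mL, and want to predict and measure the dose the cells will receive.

Protein reaches the outlet only if it survives fabrication and is free to move. Suppose curing radicals damage or tether up to an amount L per unit volume. At starting concentration C, the available fraction is then roughly f = max(0, 1 − L/C).

This is only a working model, but it shows why lysozyme cannot predict the dose. When C greatly exceeds L, recovery looks complete. When C is near or below L, hardly anything emerges, and signalling proteins at tens of µg/mL can fall in that range. The dependable way to remove L is to finish the radical chemistry before introducing protein.

What diffuses in easily also leaves easily, so the slab needs reversible binding. With a bound-to-free ratio K, effective diffusivity falls to about D/(1 + K), where D is the value without binding. PDGF-BB is positively charged, so fixed negative groups should raise K. The procedure follows from these two arguments.

1. Prepare 0.5% w/v Irgacure in PBS in darkness at 70 °C. After cooling, add 10% PEG diacrylate (4 kDa) and 5% 3-sulfopropyl acrylate potassium salt.
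2. Pattern the slab without protein or oxygen, using 365 nm light for ten minutes. Leave room for swelling.
3. Wash with fifty gel volumes of PBS over five days at 37 °C, sterilise, and flush three times.
4. Introduce five cast volumes of PDGF-BB near 2 µg/mL and recirculate for 24 hours at 37 °C.
5. Find uptake as U = mass supplied − mass recovered in soak and rinses − mass lost in a slab-free chip.
6. Perfuse serum-containing medium through a cell-free chip, collecting all effluent. Change collection tubes at 2, 4 and 6 hours, each day until the fifth, and then every two to five days. For concentrations cᵢ and volumes Vᵢ, fractional release is ΣcᵢVᵢ/U.
7. Compare each cᵢ with the fibroblasts' needs. Tune the level through the loading solution and the lifetime through the anionic monomer.

Weeks of release are established only for IL-4 in vitro, and flow may shorten them. Verify the whole time course, and check late effluent for activity against equally concentrated fresh PDGF-BB and effluent from an unloaded slab.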